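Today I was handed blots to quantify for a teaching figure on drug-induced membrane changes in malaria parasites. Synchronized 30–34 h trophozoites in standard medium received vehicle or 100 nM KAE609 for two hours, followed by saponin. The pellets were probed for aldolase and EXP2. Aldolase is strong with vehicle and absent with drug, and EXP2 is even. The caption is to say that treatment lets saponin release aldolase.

My first thought is whether 100 nM is enough. It would worry me if I were using the empty aldolase lane to vouch for a second protein. Some cytosolic enzymes only partly escape at that concentration, and what stays behind can be mistaken for an organellar pool. For that sort of claim I would want a 1 µM sample next to these two.

But the caption concerns aldolase itself, and aldolase is what was measured. It stands in for nothing else, and nobody is assigning leftover signal to a compartment. Differences in how easily proteins leak cannot affect this conclusion. The existing samples answer the question.

I can also see that the preparation worked. The vehicle lane shows that saponin alone left aldolase inside, and the even EXP2 bands rule out a lost pellet.

I will take an unsaturated exposure, subtract background, calculate aldolase over EXP2 for each lane and express the treated value relative to vehicle. Then I will add the dose and time to the caption and send the figure back.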